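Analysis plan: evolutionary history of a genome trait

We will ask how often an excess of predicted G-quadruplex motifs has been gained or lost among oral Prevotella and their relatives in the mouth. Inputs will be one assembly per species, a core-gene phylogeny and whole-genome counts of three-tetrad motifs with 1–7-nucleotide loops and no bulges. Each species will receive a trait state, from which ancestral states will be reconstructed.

Trait states will be assigned under two nulls, since every inferred transition depends on them. Across oral bacteria, preserving composition within 1-kb windows removes around 80% of the calls obtained with a genome-wide dinucleotide null, although certain Prevotella remain enriched.

We will use one dinucleotide-preserving algorithm at two scales: entire contigs and non-overlapping 1-kb windows. The window size is a working choice. Each expectation will be the mean of 50 identically scanned randomizations, increased where it approaches zero. One-sided Poisson p-values will receive Benjamini–Hochberg correction across species for each null. Recurrent motif sequences will be reported for every species significant under either.

Species whose verdict changes despite similar expectations will be marked borderline. Where the local expectation moves clearly toward the observed count, the excess will be marked scale-dependent. That state will not imply chance origin, as the roles of diffuse background, repeats and motif clusters remain unresolved.

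We will publish both reconstructions and base our main conclusions on transitions found in both, without attributing them to selection.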